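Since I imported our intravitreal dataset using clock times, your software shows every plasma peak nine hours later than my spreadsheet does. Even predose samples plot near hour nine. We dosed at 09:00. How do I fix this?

The clock times are almost certainly being read as hours since midnight, with the dose assumed to be at zero. That puts your 09:00 dose at hour nine and shifts every sample by the same amount. The fix is to give the analysis elapsed time since dosing.

In your spreadsheet, put the full sample date and time in one column and that animal's dosing date and time in another. If these are A2 and B2, calculate =(A2-B2)*24 and format the result as a number. Include the dates, because clock times alone wrap at midnight, and use actual injection times if dosing was staggered. If your imported times already run continuously, so that the 24 hour sample appears at 33, simply subtracting nine works for animals dosed at 09:00.

Reimport into a copy of the project, map the new column as time, set the units to hours and enter the dose at zero. Check that the dose record is not left at nine, which could apply the correction twice. Predose samples will come out slightly negative, so set them to zero for single-dose noncompartmental analysis while keeping the original timestamps. For plasma after intravitreal dosing, choose the extravascular route.

Then rerun the analysis and replace any exported results. Cmax should be unchanged, as should half-life if the same terminal points are used. Tmax should fall by nine hours, and lag time, mean residence time and AUC, particularly partial areas, may also change. Refit any compartmental models.

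To check, look at one animal: predose should sit at 0, a 10:00 sample at 1 and the next morning's 09:00 sample at 24. If the offset remains, the plot is probably still using the old column. If you imported full timestamps, a time zone mismatch between dose and sample records could also produce it, but plain numeric hours avoid that too.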